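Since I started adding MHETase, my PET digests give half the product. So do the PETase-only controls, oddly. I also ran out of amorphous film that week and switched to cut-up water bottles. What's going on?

It's almost certainly the bottles. Their walls are stretched during manufacture and are roughly 30% crystalline, so PETase attacks them much more slowly than amorphous film. The same drop in your PETase-only controls clears the MHETase.

Reorder the film, and meanwhile try clear PET fruit trays, which are usually largely amorphous. If you need to use bottles, dry the pieces, melt them briefly into a thin layer between foil at about 280 °C, and quench in ice water.

To confirm, digest equal areas of bottle and film side by side, with and without MHETase. If the film also gives low yields, try fresh PETase and buffer. Compare the sum of TPA, MHET and BHET by HPLC, since MHETase changes their proportions.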